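Enzymes do not stop when a sample is collected. Left with their substrates, they can keep converting what we meant to measure into something else.

Physiologists encounter this in mouse blood. After a couple of hours on ice, most of the plasma arginine may have vanished while ornithine climbs, probably through the enzyme arginase. A healthy animal then appears deficient, however clean the draw.

Pharmacologists can be misled when they let the inhibitor lomitapide stand with crude cell membranes before starting an assay. Its effect can disappear, possibly because the membranes carry drug-degrading enzymes as well as the target. In each case, suspicion falls on something that came along with the sample.

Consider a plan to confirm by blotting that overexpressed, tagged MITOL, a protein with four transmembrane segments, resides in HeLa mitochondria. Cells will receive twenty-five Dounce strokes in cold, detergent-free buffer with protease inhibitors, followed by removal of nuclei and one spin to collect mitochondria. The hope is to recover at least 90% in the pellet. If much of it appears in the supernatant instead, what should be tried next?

A homogenate also brings along uninvited enzymes. Among them is p97, which pulls MITOL from damaged mitochondria in cells and probably continues extracting after lysis. Embedded MITOL would then fall like the arginine, and soluble MITOL rise like the ornithine, suggesting a cytosolic pool that never existed. Unlike the pharmacologist, we cannot postpone mixing the ingredients, because they are together from the outset.

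The 90% expectation is unsafe: tagged MITOL can detach substantially during fractionation. Start again with fresh cells and 10 µM NMS-873, a p97 inhibitor, in the lysis buffer, alongside a vehicle control. Keep everything cold, remove nuclei promptly, and spin at 3,000 × g and then 100,000 × g, which also recovers MITOL on lighter membranes. Blot equal cell equivalents and divide the final supernatant's signal by the sum of all three fractions.

The combined procedure gives workable fractions, but the inhibitor alone has not been shown to help. If it lowers the soluble share, release after lysis is likely. Otherwise, vary the dose and see whether that share grows as the homogenate stands. Either way, confirm the location by microscopy of intact cells.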